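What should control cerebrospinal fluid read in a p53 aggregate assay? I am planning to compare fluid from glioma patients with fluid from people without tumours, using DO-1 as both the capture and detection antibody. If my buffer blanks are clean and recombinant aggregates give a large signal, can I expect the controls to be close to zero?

Your signal can come from anything with two accessible DO-1 sites, potentially including normal p53 tetramers, so don't count on it. In plasma, this pair can read almost equally high in controls and patients, for reasons still unsettled. Detecting with PAb240, which binds unfolded p53, gives less signal but better separation there.

In cerebrospinal fluid, treat this as a risk that recombinant protein cannot test. Try both detectors on about ten cases and ten controls. Keep DO-1 detection if controls stay near blank and the groups separate. Otherwise, choose whichever separates them better.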